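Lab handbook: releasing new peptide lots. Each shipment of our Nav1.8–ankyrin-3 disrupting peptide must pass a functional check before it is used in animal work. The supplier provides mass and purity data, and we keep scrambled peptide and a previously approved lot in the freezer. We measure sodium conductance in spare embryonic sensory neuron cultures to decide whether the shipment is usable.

1. Pretreat separate coverslips with the new lot, approved lot or scramble for 24 hours, allowing time to act.
2. Add 250 µM 8-Br-cAMP for 30 minutes at 37°C, then record at once. Losing ankyrin binding lowers conductance only after sensitization, so skipping this makes good lots fail.
3. Confirm that stimulated scramble exceeds unstimulated scramble. Otherwise, a negative result means nothing.
4. Release lots whose culture-adjusted confidence interval shows a reduction against stimulated scramble. Published benchmarks are scant, so use the approved lot to calibrate expectations.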